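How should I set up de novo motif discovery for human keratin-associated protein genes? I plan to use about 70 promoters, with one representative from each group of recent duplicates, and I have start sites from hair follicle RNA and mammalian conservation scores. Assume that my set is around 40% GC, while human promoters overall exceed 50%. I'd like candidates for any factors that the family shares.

With a clustered family, people will warn you about copies masquerading as shared motifs, but your choice of representatives addresses that.

Pay more attention to how far your set departs from the norm. Whenever a null model is fitted to unusual data, true patterns that are unusual in the same way become expected. Since discovery tries a vast range of patterns, a moderately overrepresented one may then fail to be reported at all.

Your departure is towards AT. If you train the background only on these loci, short AT-rich sites are the ones at risk, and you could overlook the factors that bind them. Whether your family has such a hidden motif is unknown, so treat this as a suspicion to check.

The precedent is mouse olfactory receptor promoters, where composition-matched discovery can miss real homeodomain sites and a genome-wide promoter background can retrieve them. Make two backgrounds, one from a few kilobases around your start sites and one from all human promoters. Search the first 200 upstream bases identically with each, extend to 500, and keep the union of the results.

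Anything unique to the generic run might be a compositional artifact, so now test the whole pool. A convincing motif should outnumber its matches in 10,000 dinucleotide-preserving shuffles, be commoner near the start than in an equal adjoining upstream window, and be more conserved than other promoter bases, after correction for the number of motifs.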